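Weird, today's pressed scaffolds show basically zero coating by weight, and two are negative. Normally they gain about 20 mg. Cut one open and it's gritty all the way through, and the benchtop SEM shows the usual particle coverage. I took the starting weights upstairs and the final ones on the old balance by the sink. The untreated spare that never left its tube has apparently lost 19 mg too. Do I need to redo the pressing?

No, the pressing almost certainly worked, and the problem is the change of balance. Your untreated spare shouldn't have lost anything, so the old balance is apparently reading about 19 mg low relative to the one upstairs. That would hide nearly all of a 20 mg gain, and normal scatter would push a couple below zero. The gritty interior and SEM both confirm that the coating is there.

Reweigh the intact scaffolds and the spare upstairs, dry and at room temperature. The spare should return to its starting weight and the others should show their usual gain, in which case just use those numbers. If the spare is still 19 mg light, suspect the starting readings, such as a bad tare, and try a check weight on that balance.

If you can't reweigh, or the starting readings were off, add 19 mg to each apparent gain and record the results as estimates corrected against one control. That is reasonable for scaffolds of similar mass, provided the spare gives a consistent reading over a few repeats. Leave out the one you cut, since it may have lost material.

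In future, use the same balance for both weights and keep including a spare. The old one needs its level and calibration checked before anyone relies on it.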